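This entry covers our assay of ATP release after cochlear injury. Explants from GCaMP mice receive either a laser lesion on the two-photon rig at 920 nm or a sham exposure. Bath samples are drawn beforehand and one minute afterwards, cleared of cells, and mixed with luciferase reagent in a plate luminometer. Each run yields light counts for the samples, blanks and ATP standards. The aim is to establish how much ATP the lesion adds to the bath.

Convert the counts directly to ATP with the standard curve. Indicator-negative ablations are needed when you measure two-photon brightening of the epithelium itself, which can give a minute-long, PPADS-sensitive signal without GCaMP. These wells contain only cell-free fluid, so that tissue signal cannot contribute.

1. Subtract the buffer-plus-reagent blank from every reading, because the reagent and detector contribute background counts.

2. Fit a line to standards prepared in the same bath solution, because salts and pH affect luciferase activity.

3. Calculate concentration as (corrected counts − intercept)/slope. Dilute and reread any sample above the standards, since the curve is only reliable within their range.

4. Multiply by any dilution factor and by the bath volume at sampling, so that runs with different volumes are comparable.

5. Subtract the ATP left in the bath after the first sample from the later amount, because explants release some at rest.

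6. Compare this increase between lesioned and sham explants, with animals as replicates. Handling also releases ATP, so report the excess over sham.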